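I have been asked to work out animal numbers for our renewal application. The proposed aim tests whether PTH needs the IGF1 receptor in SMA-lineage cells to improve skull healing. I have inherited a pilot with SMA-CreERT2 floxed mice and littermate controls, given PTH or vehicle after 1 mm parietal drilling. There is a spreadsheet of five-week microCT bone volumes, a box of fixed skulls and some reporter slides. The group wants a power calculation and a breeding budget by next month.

Before calculating anything, I need to choose the outcome to power. The spreadsheet is tempting, but this driver barely touches the dural surface, where about 60% of new bone grows. Overall loss is the sum of each site's share times its fractional loss. Halving the other 40% removes only 20% of new bone, and if old bone fills 70% of the measured volume, I would see 6%. I could end up budgeting an enormous colony to chase a diluted signal.

So I need new measurements first.

1. I will check that the reporter slides came from injured mice on our deletion tamoxifen schedule, and repeat the mapping if they did not.
2. I will name new bone area at the labeled sites, presumably the outer surface and leading edge, as primary. Dural area will be my internal comparison.
3. I will decalcify the skulls with both surfaces preserved, cut sagittally through the defect centers and stain with hematoxylin and eosin. Every field will include 0.5 mm of flanking bone, extended uniformly if growth runs farther.
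4. Using the cement line, staining and collagen alignment to exclude old bone, I will trace above the outer cortex, beyond the cut edge and beneath the inner cortex. Each area gets averaged per mouse.
5. I will fit genotype, treatment and their interaction at each site, and check whether losses follow the reporter. Total new bone and microCT stay secondary.
6. I will power the interaction, since our claim concerns drug response. For four equal groups, 80% power and a two-sided 5% test, mice per group are roughly 32 × (SD/D)². SD is the within-group standard deviation, and D is the smallest worthwhile genotype difference in PTH response.

Pilot variances are shaky, so I will cost a range and allow for testing two sites. The aim will make no claim about whether dural cells need the receptor, since most will still have it.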